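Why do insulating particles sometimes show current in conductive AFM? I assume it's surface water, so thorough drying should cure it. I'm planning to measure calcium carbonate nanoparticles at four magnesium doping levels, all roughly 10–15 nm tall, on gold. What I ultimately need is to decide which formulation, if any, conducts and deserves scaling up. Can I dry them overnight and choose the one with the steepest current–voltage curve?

The effect occurs in dried samples too. With some setups, insulating calcium carbonate can't be reliably told from gold particles until the tip is roughly 20 nm above the substrate, although tunnelling spans just a nanometre or two. The explanation is less secure than the observation. Tip-to-substrate leakage is a reasonable guess, as is unnoticed contact between part of the tip and the gold, so I wouldn't count on water being responsible.

Your steepest curve therefore needn't reflect doping at all. Labs get different results, some seeing almost no current through a few nanometres of material, so test your instrument first.

Keeping tip, force and substrate fixed, sweep undoped carbonate and gold particles from below 10 nm to well above 20 nm. Verify the tip on bare gold before and afterwards. Plot each sweep's slope near zero bias against its tip height, and add your four formulations.

Shortlist only formulations that pass current where the undoped carbonate reads as noise and gold reads high. If the references overlap at 10–15 nm, postpone scaling up and measure thicker, continuous pieces next.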